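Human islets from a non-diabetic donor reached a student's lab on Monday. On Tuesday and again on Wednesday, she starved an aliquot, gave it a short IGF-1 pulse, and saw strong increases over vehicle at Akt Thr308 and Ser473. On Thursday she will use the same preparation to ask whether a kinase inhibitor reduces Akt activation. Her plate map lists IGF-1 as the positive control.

**1. When would that control be inadequate?**

It can fail when lingering mTOR/S6K1 feedback makes shipped islets resistant. Pairing IGF-1 with MSDC-0160 for 90 minutes may then recover the signal.

**2. Does that apply here?**

No. This preparation has twice responded strongly to ligand alone, so its receptors are coupled to Akt.

**3. How should she proceed?**

She should run her plan unchanged, comparing phospho-Akt/total Akt for vehicle, IGF-1, and IGF-1 plus inhibitor. Neither resistance nor rescue is seen uniformly across labs, so she should check each new donor's response.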